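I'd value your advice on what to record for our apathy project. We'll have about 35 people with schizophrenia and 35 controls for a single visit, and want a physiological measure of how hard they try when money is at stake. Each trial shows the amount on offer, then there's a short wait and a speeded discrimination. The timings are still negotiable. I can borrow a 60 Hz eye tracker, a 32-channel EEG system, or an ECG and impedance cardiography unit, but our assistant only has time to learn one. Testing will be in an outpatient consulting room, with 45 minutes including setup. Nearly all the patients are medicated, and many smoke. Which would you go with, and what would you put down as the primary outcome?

I'd take the ECG and impedance unit. Make the primary outcome the shortening of pre-ejection period on high versus low incentive blocks, compared between groups. It's a well-established sympathetic index of effort and doesn't depend on room lighting.

It needs averaging over beats, so group the amounts into counterbalanced two-minute blocks, four per level, with difficulty individually titrated. Allow ten minutes for setup and five for resting baseline.

Medication and nicotine affect all three methods. Exclude beta blockers, record antipsychotic dose (flagging clozapine), and standardise time since smoking at about an hour. Have your assistant practise marking the B point, the main source of scoring error.

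Choose the eye tracker only if trial-by-trial responses are essential and you can control the light. In that case, fix the wait at about two seconds and measure dilation rate around target onset, since mean size can miss late preparation. Pilot its reliability in medicated patients first. EEG setup would consume too much of the visit.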